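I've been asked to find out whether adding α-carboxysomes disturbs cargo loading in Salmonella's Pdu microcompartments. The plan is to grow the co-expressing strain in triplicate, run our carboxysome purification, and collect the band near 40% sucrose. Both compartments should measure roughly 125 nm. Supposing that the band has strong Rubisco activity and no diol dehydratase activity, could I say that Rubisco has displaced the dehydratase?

I'd be arguing from an absence after throwing most of the sample away. If recovery differs between the things I'm comparing, what remains will be tilted towards whichever is easier to keep. I remember this from migration assays, where people count cells clinging beneath a porous membrane and miss those that crossed and then fell off.

My band holds the equivalent of the clinging cells. Fully loaded Pdu compartments could exist in the culture without contributing any activity to it, and I'd have invented a displacement.

The analogy can't tell me which particles I'd keep, but that much is known for Salmonella: either standard purification gives its own enzyme activity, with the other undetectable. Similar size and shared shell proteins don't make them travel together, and the reason is unexplained. So I'll split each culture before lysis, put one half through the carboxysome protocol and the other through the Pdu protocol, change neither, and run both assays on both. I'll also save lysate and discarded fractions, so that I can trace any missing enzyme before saying it was displaced.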